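Someone comparing lung cultures would naturally blame the cells if nanoparticles crossed one culture late. However, each cell line covers itself with its own depth of liquid. A deep layer dilutes the particles and lengthens their journey, possibly making ordinary cells look sluggish.

In brain imaging, smoothing that stops at anatomical borders averages fewer voxels than standard smoothing of equal width. A score that punishes averaging can then favour it without anatomy helping at all. Both comparisons risk crediting the advertised property with the work of an unadvertised difference.

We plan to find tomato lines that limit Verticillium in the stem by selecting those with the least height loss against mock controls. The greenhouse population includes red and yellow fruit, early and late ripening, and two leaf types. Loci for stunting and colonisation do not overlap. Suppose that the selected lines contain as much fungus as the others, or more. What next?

Match the parts before adding replicates.

| Case | Score | Intended property | Other contributor |
|---|---|---|---|
| Lung cultures | Early crossing | Cell transport | Liquid depth, possibly |
| Imaging | Accuracy | Anatomical benefit | Amount of averaging |
| Tomato | Relative height | Fungal restriction | Development time, perhaps |

In Arabidopsis, slow families tend to be more stunted and less colonised, giving a correlation near +0.3 between relative height and colonisation. If tomato behaves similarly, our selection throws away late lines that restrict the fungus. That remains a suspicion, and the direction could differ.

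Non-overlapping loci leave room for a correlation through development, so test that path next. Because we cannot equalise maturity as we might liquid depth, we must measure it in the mocks. Sample stems from the whole population at a matched stage. Multiply maturity's correlations with relative height and colonisation, then calculate the partial correlation. If timing accounts for the association, the product should approach the observed value and the partial should approach zero. Either way, select on colonisation separately.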